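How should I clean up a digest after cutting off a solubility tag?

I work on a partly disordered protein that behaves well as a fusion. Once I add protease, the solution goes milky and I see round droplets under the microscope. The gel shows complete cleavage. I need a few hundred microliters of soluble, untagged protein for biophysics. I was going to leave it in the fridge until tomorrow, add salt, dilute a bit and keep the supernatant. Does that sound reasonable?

Best answer: Test what dissolves those droplets today, or your protein may end up in the pellet. Salt works for some condensates, but others, including yeast Edc3 and Pat1, withstand both salt and glycerol while dissolving in arginine. They also form below 1 µM, which modest dilution rarely reaches. Waiting hurts, since more arginine is needed after a day than after an hour.

Cut fresh aliquots at your working concentration. Within an hour of seeing droplets, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, with equal protein throughout. Run high salt and glycerol alongside. Look under the microscope, spin, and load equal volumes of supernatant and unspun sample on a gel. Their band intensity ratio is your soluble fraction.

Take the lowest additive concentration giving nearly full recovery, even if the winner is salt. If your protease tolerates it, include it from the start of cleavage, and keep it through purification. Few proteins have been examined this way, so check your own yield, oligomer mass and activity.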